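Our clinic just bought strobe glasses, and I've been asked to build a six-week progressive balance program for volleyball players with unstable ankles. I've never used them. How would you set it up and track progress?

I'd run three 20-minute sessions weekly, starting on a comfortable strobe setting. First exclude anyone with epilepsy, photosensitivity, migraine or recent concussion, and stop for dizziness or nausea.

Use single-leg stance and reaches in weeks one and two, add foam and gentle ball passing in weeks three and four, then finish with hop-and-hold landings. Do three 30-second sets or eight hops per drill, mastering each without glasses first. After three clean sets, advance the task or soften the foam. Higher strobe levels usually block more vision but flicker more slowly, so single-leg stance may be no harder, and possibly easier with unstable ankles. Count touchdowns at several settings, in varied order, before treating one as a progression. Keep spiking and blocking strobe-free, and continue strengthening and bracing.

Test without glasses at baseline and weeks three and six, using Y-Balance reach, timed side hops and eyes-closed stance. Add the Cumberland Ankle Instability Tool before and after, and log giving-way episodes. Allow practice attempts so learning doesn't inflate improvement.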